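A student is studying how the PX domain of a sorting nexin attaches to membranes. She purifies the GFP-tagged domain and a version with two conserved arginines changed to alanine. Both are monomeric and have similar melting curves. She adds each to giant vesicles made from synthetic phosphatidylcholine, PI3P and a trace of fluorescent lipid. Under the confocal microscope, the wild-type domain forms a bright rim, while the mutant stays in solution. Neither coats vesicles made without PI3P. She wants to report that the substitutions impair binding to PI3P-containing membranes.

**Question 1. When can a mutant's failure to reach a membrane be wrongly blamed on lipids?**

This happens when the membrane carries a protein that also recruits the domain, because a combined mutation may remove both interactions. The PX domain of TKS5 behaves this way in cells overexpressing MT1-MMP. R42A removes detectable phosphoinositide binding but largely spares MT1-MMP association and endosomal recruitment. R93A largely spares lipid binding but removes the other two. The double mutant therefore exaggerates the need for lipid. Wherever partners are present, single mutants need testing for partner association before lipids get the credit.

**Question 2. Could that explain this student's images?**

No. Her vesicles are made of synthetic lipids, and the purified domain is the only protein she added, so there is no partner whose loss could explain the dark rim. The wild-type domain needs PI3P to bind, and the mutant's melting curve and monomeric state argue against unfolding or aggregation. Her straightforward reading is right. She does not need single mutants or co-immunoprecipitation to support it.

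**Question 3. How should she finish the analysis and word the result?**

She should compare the proteins at equal concentration, with the same vesicle batch and microscope settings. She should select vesicles in the lipid channel, so that those without a GFP rim are counted too, and outline each at its equator. She then measures mean GFP intensity along the outline and subtracts the corresponding value for PI3P-free vesicles incubated with the same protein. After repeating this with independent preparations, she can plot the corrected intensities for wild type and mutant.

Her report can say that the double substitution impairs binding to PI3P-containing bilayers in vitro. What recruits the full-length protein in a cell is a separate question, and her claim does not depend on it.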